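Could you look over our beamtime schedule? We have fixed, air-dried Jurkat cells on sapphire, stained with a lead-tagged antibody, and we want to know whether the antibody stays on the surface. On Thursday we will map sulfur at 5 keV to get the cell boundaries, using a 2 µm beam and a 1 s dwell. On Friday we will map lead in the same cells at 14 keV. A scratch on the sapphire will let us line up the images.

Even fixed, dried cells can shrink during a 5 keV scan, so swap your days. Finish every lead map on Thursday, then map sulfur on Friday with the shortest dwell that shows the boundary. Tune that dwell on spare cells.

On your current schedule, antibody on a contracted cell could fall inside the earlier boundary and look internalised. Aligning on the scratch corrects drift but leaves that deformation in place.

The shrinkage is a qualitative observation, and labs differ on it, so compare photographs of your cells before and after exposure.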